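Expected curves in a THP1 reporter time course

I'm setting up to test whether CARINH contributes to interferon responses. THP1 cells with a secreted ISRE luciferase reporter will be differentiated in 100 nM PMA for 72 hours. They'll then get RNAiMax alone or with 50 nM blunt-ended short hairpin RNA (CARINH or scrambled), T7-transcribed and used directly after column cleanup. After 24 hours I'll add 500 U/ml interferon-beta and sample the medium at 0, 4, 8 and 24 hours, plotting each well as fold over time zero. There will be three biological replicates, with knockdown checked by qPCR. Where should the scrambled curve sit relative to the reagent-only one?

If I imagine this giving a misleading answer despite good knockdown and tidy replicates, I end up at the RNA preparation. T7 transcription leaves a 5′ triphosphate, which column cleanup doesn't remove. On a blunt, base-paired hairpin, that makes a potent RIG-I ligand, and double-stranded transcription byproducts can add to it. PMA-differentiated THP1 cells sense these well, and 50 nM delivered by lipid is ample. I'd expect substantial interferon production from both hairpins, whatever their sequence.

Then I consider what the normalization hides. For 24 hours before time zero, those wells would be secreting luciferase, inflating the denominator. They would also induce USP18 and SOCS proteins, dampening the response to added interferon-beta. Changing the medium would remove accumulated luciferase but wouldn't reset the cells. Knockdown qPCR could still look fine, and every curve would start at one by definition. The scrambled control can't restore the lost dynamic range, so a real CARINH effect could vanish, or unequal RIG-I activation could mimic one.

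So I expect the scrambled curve to sit well below the reagent-only curve in fold terms, possibly nearly flat, even though its raw time-zero luminescence is much higher. I'd switch to synthetic siRNA or GapmeRs lacking a triphosphate, or phosphatase-treat and gel-purify the hairpins. Before testing CARINH, I'd confirm that raw baseline luciferase and IFIT1 expression in scrambled wells match those in reagent-only wells.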